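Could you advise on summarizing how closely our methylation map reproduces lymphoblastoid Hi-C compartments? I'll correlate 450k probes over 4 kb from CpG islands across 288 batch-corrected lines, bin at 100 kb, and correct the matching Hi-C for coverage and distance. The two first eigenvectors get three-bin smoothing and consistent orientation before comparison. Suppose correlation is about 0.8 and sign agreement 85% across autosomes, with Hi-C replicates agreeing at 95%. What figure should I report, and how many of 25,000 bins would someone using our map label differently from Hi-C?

Each method reduces a large matrix to one number per bin. In Hi-C, the first eigenvector separates regions by which other regions they contact. In your map, it separates them by how their methylation covaries across lines. Once they are oriented, the sign gives the A or B label. So correlation tells us how closely the continuous profiles match, while sign agreement tells us how often a user would get the same label.

I do wonder about GC content, since the A compartment is GC-rich and both eigenvectors probably follow it to some degree. That would matter if you were claiming that methylation carries information beyond sequence. But you're asking how often your map gives the Hi-C label, and a bin that matches still matches, whatever the reason. Base composition is also part of what distinguishes real compartments, so removing it would strip out some of the pattern you want to reproduce. It doesn't change your figures.

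Now for the count. With 85% agreement, 15% of 25,000 bins differ, which is 3,750. Hi-C replicates differ at 5%, or 1,250 bins, assuming the same binning and smoothing. Your map thus gives three times as many disagreements as repeating the Hi-C, or about 2,500 more. I wouldn't call all 3,750 errors, because the reference has noise of its own. I'd expect many to sit near compartment boundaries or where the eigenvector is close to zero, since a small shift there flips the sign.

I'd lead with the 85% and put the replicate figure beside it as a benchmark: "At 100 kb resolution after three-bin smoothing, methylation-derived compartments matched Hi-C in 85% of autosomal bins (r ≈ 0.8), compared with 95% between Hi-C replicates." Someone using your map would label about 3,750 bins differently, roughly one in seven.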